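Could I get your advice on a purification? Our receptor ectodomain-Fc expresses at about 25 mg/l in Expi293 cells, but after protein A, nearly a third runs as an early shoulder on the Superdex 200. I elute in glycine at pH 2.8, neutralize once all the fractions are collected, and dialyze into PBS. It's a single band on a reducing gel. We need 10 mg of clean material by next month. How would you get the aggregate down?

My first suspect is the time spent at pH 2.8. Collect straight into 1 M Tris at pH 8 to 8.5, about a tenth of the fraction volume, mix immediately, and check that it reaches about pH 7.

- Try a gentler elution with 50 to 100 mM citrate or acetate at pH 3.5. Compare your current method, immediate neutralization and milder elution on small portions of one harvest, running SEC before and after dialysis.

- If the shoulder persists, run it on a nonreducing gel, since your reducing gel would hide disulfide-linked oligomers. Those usually form during expression, so harvest on day 4 or 5, try 32°C after transfection, and check for an unpaired cysteine.

- If it grows during dialysis, use a desalting column, stay around 1 to 2 mg/ml, and try adding 150 mM arginine.

For acid-sensitive protein, try pH 4 with 0.5 M arginine, or a near-neutral, high-salt elution buffer.

Start a liter now, because even your present process gives about 17 mg of unaggregated protein before polishing losses. Make it two if the shoulder overlaps badly. Finish on a preparative Superdex 200, loading no more than 1 to 2% of the column volume, and discard the leading edge. Rerun the pool after a few days at 4°C and one freeze-thaw to confirm that it stays clean.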